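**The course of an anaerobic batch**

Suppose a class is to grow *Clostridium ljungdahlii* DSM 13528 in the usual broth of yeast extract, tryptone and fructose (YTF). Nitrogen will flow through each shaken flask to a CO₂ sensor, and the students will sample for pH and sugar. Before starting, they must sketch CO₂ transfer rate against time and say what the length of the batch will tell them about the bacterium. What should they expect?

The rate will rise, with a brief early dip, and then stay level while fructose is still present. This plateau occurs because YTF supplies too little available iron, so the batch length describes the medium and understates what the bacterium can do.

The shortage is easily missed. Replicates agree, all the sugar eventually disappears, and the falling pH offers a tempting explanation. None of these observations shows that the cells had enough of every nutrient.

For this strain on 5 g/L fructose, in nitrogen-ventilated shake flasks at 37°C without pH control, add 8 mg/L ammonium iron(II) sulfate hexahydrate, which supplies 20 µM iron(II). The exponential rise lasts longer, the plateau disappears and the batch takes about half the time. The early dip remains. Doses of 5 or 10 µM merely shorten the plateau.

To check the dose with the class's ingredient lots, inoculate two plain and two supplemented flasks from one actively growing preculture. Follow CO₂, optical density, pH and sugar to the end, and use the plateau-free cultures to judge how fast the organism can grow.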